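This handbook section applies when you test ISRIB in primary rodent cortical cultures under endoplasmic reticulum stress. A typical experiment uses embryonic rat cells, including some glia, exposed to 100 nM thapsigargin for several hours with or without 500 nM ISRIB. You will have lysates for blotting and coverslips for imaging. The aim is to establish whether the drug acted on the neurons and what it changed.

1. Measure neuronal protein synthesis as well as ATF4. ISRIB can partly restore translation in these neurons while ATF4 stays close to its stressed level, so ATF4 alone may give a false negative. Five hours into treatment, apply 50 µM homopropargylglycine in methionine-free medium for 30 minutes. Detect it by click chemistry and quantify single neurons. Include cycloheximide to reveal signal unrelated to synthesis.

2. Run every assay on vehicle, thapsigargin, thapsigargin plus ISRIB, and thapsigargin plus 2 µM GSK2606414. This PERK inhibitor should lower ATF4 strongly, which establishes that suppression is detectable. Do not treat the two drugs as substitutes, even if they rescue translation equally.

3. Dose HEK293 cells in parallel. ISRIB blocks their ATF4 induction, so they are the place to test a stock. Never discard an aliquot because of a neuronal blot alone.

4. Co-stain ATF4 and MAP2 at roughly 6 and 24 hours. Subtract background and report nuclear ATF4 separately for MAP2-positive and MAP2-negative cells. Expect a slight decline in neurons and clear suppression in their neighbors. A lysate blends these responses.

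5. Express each readout as the fraction reversed, (stressor − stressor with drug)/(stressor − vehicle). This allows a signal that rises under stress to be compared with one that falls. Partial reversal for translation with little for ATF4 means that ISRIB is working selectively.

6. Probe CHOP and the ATF4 target heme oxygenase 1. Their persistence supports the conclusion that signaling downstream of ATF4 continues.

7. Confirm the pattern in your preparation before building on it. Support is limited, results differ between laboratories, and the mechanism is unknown. With milder stress, another neuron type, or intact brain, measure both outputs again and titrate the stressor where you can.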